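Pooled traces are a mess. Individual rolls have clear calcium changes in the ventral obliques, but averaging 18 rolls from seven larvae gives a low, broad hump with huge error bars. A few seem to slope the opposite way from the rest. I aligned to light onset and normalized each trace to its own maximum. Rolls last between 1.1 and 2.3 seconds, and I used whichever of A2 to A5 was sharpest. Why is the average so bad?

Most likely you are averaging different phases of the roll. Each muscle activates as it rotates into the bend, so its peak time depends on response latency, starting orientation and roll speed. With durations varying twofold, aligning to light onset will smear good peaks into a low hump.

The opposite slopes probably come from mixing contracting and relaxing views. Depending on the direction of rotation relative to the bend, the visible ventral obliques may be entering it and brightening, or leaving it and dimming. Pooled, these cancel, so analyze them separately. If your light activates nociceptors through the objective, expect mostly contracting views, probably because larvae roll toward the more strongly stimulated side.

You can probably rescue this from the existing movies:

- Label each trace by larva, segment, left or right muscle, bend side and roll direction. Check the odd traces first. If those muscles are leaving the bend while the rest are entering, you have explained the slopes.
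- Replace time with roll angle, using the tracheal trunks and ventral midline as landmarks. Set zero where the muscle is at the inside of the bend, count in the direction of rotation, and use bins of about 30 degrees. Leave unseen angles blank, and avoid aligning to calcium peaks, which makes even noise look consistent.
- Stop scaling to each maximum, which inflates weak and partial traces. Use a ratio to a coexpressed red fluorophore if you have one, or background-subtracted ΔF/F against the resting baseline. Shortening and defocus both change brightness, so muscle GFP larvae are a useful control.
- Color the realigned traces by segment. Midbody segments fire roughly together during rolling, so mixing A2 to A5 should matter least, but split them if they separate.

Average within each larva and then across larvae, giving an n of up to seven per view. If you can't recover angle, align contracting views to the onset of muscle shortening, or report amplitude and width per roll. Any trace that still runs backward deserves a check for the ROI slipping onto a neighboring muscle. Next time, choose one segment in advance and record which side you measured.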